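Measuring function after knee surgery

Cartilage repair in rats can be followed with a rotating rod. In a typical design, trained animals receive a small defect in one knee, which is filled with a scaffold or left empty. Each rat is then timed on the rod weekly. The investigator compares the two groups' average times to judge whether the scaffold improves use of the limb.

A fall time reflects ability only when the animal tries. If a fraction p of each group declines regardless of ability and receives zero, the group difference shrinks to (1 − p) of its true size. Discarding all zeros, however, removes the most disabled animals. The protocol should therefore specify in advance that a blinded observer logs forepaw grasp and effort before time. Failed efforts count as zero, whereas persistent non-attempts are missing. Because pain may cause refusal, examine those animals, report their numbers, and repeat the comparison with them at zero. Grasp is an unvalidated indicator, so check agreement between observers.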